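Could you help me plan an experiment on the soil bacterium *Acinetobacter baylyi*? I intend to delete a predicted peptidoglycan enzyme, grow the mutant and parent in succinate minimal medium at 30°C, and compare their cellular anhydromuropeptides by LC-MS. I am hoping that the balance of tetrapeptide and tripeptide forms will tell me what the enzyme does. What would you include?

Measure UDP-MurNAc-tetrapeptide in the very extracts you use for the fragments, and include UDP-MurNAc-pentapeptide to prove that you can detect precursors.

You need this because extra anhydro-tetrapeptide with reduced anhydro-tripeptide does not always mean a lost recycling carboxypeptidase. In *A. baumannii* ATCC 17978 grown in LB at 37°C, that pattern follows loss of either the carboxypeptidase ElsL or the transpeptidase LdtAb. Of those two single losses, only ElsL's makes the tetrapeptide precursor accumulate. Your species and medium may behave differently, so use the precursor to choose your next experiment and let that experiment confirm the function.

If the precursor builds up, test the purified protein for carboxypeptidase activity. Also delete the import permease gene *ampG* in both mutant and parent, and see whether their difference in anhydro-tetrapeptide disappears.

If the fragments shift without the precursor, digest purified sacculi from both strains with muramidase. Loss of 3-3 cross-links and tripeptide stems would point toward a transpeptidase, especially if fluorescent D-amino acid labeling of the side wall also disappears. In that branch, hold off naming the enzyme until you have the wall profile.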